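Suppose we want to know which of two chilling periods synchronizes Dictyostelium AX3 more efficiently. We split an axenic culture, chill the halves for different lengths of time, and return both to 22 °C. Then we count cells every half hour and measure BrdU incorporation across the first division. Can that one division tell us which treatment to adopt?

Notice that our readouts are cell numbers and DNA synthesis, both measured directly in the released cultures. The first division can mislead when you borrow its gene expression to label unsynchronized cells, because their cytokinesis markers are enriched for genes peaking five to seven hours after release, ahead of the second division. Today we are borrowing no expression profile. So plot the counts and the BrdU-positive fraction through the first division, and adopt the treatment that gives the sharper, more complete doubling with a matching burst of labeling.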